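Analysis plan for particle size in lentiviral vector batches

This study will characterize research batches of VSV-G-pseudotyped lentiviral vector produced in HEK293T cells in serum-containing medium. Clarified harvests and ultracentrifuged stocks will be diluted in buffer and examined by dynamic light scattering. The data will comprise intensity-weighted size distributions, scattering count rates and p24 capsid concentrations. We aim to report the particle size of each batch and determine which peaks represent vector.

Dilution in plain buffer leaves serum protein scarce relative to virus, and under that condition this vector remains clustered. We therefore expect a peak near 400-500 nm, although single virions measure roughly 100 nm or less. Samples will be sized unfiltered, because passing PBS-diluted harvest through a 0.2 µm filter removes the peak along with about half the p24.

1. Two aliquots of each batch will be diluted tenfold in prefiltered, calcium-free PBS. One will be brought to 10% v/v fetal bovine serum to disperse clusters, and the other will receive none.

2. Each condition will have a vector-free blank of matching composition, since serum itself scatters light.

3. The pH will be kept below 7.4 and readings taken promptly. Serum-containing medium that turns alkaline develops a calcium-dependent peak near 200 nm within hours, replacing the others. Serum, pH, calcium and standing time will be matched across batches, including for p24, whose readings vary with diluent.

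4. Samples and blanks will be measured before and after 0.2 µm filtration, with attenuation and measurement position fixed.

5. Retained signal will be calculated as the filtered sample count rate minus its filtered blank, divided by the unfiltered sample count rate minus its unfiltered blank. A fraction near one in the serum condition confirms dispersal.

6. Serum is expected essentially to eliminate the large peak in harvest. In ultracentrifuged stock, it should lower that peak's intensity relative to the free-particle peak about twentyfold or more.

7. If the peak persists, we will dilute further while holding serum at 10%. If it still remains, we will try pull-down with anti-VSV-G antibody and protein A/G beads, alongside a beads-only control, before assigning it.

Where serum removes the large peak and the signal above the blank survives filtration, we will classify that peak as clustered vector and report the unfiltered distribution without added serum as the batch's state in buffer.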